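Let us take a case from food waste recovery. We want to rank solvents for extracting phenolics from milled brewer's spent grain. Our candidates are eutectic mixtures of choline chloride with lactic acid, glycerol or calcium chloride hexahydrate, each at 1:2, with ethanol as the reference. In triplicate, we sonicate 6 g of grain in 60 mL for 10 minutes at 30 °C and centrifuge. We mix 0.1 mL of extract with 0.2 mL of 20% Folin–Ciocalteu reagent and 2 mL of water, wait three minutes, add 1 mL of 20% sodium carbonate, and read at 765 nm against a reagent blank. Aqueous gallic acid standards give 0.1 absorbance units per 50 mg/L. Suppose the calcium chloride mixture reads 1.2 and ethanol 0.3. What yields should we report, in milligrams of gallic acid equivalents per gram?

Your calibration converts 1.2 and 0.3 into 600 and 150 mg/L, and at 10 mL of solvent per gram those become 6.0 and 1.5 mg/g, provided standards and extracts were assayed alike. That assumes the lost light was all absorbed by the blue Folin product, so it is worth following what else enters the cuvette.

Centrifugation removes the grain, but the solvent travels with the phenolics. Your calcium mixture is roughly 4–5 M in calcium, so 0.1 mL brings about 0.45 mmol. You then add about 1.9 mmol of carbonate, enough to precipitate essentially all of it as roughly 45 mg of calcium carbonate in 3.3 mL. That is a milky suspension, whereas well under a milligram per millilitre can scatter appreciably at 765 nm. It could easily account for the whole gap from ethanol, and your reagent blank contains no calcium to offset it. The solid can also carry down phenolics and blue product, so the reading would depend on settling, and subtracting a cloudy solvent blank would not reliably rescue it.

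The lactic acid mixture raises a smaller concern. It brings roughly 0.7 mmol of acid, which consumes part of the carbonate but should leave the assay alkaline. Colour development could shift, and choline can itself precipitate with the Folin reagent, so both remaining eutectics need checking with spiked samples.

You can report about 1.5 mg gallic acid equivalents per gram for ethanol, but no yield for the calcium chloride mixture. Its apparent 6.0 mg/g is probably largely turbidity and does not establish that it beats ethanol. Run that solvent without grain through the assay, and I expect it will turn white when the carbonate goes in. Then separate the phenolics from the solvents by reversed-phase solid-phase extraction, check gallic and ferulic acid recovery, and repeat the assay, or compare the extracts by HPLC, before ranking them.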